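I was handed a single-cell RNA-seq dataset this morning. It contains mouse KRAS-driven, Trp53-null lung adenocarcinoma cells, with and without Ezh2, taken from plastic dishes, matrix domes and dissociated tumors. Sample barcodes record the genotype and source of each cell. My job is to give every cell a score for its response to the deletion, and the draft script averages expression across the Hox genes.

These counts arise from cells whose growth conditions shape what Ezh2 loss releases. Hox genes should come on in dishes but remain off in domes and tumors. Null tumoroids preserve H3K27me3 at master-regulator promoters, Hox included, so the script would call responding cells unresponsive.

I'll sum counts per sample, inspect raw Hox totals, and compare genotypes separately for each source. For domes and tumors, I'll build the score from lineage genes that rise in both, checking Foxp2 first. I'll also request tumoroid H3K27me3 maps to verify that those genes shed the mark.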